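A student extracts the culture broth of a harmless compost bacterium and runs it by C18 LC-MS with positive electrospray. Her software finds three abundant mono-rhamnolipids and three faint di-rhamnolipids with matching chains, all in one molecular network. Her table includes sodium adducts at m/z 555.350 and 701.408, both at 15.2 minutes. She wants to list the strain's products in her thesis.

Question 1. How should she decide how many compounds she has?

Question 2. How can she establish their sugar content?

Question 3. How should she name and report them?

Answer 1. She should overlay the extracted ion chromatograms of each pair with matching chains, and count two compounds only where each has its own peak. A real di-rhamnolipid normally elutes before its mono-rhamnolipid on C18. Provided her gradient resolves such pairs, a shared apex and shape indicate one compound.

Her ions at 15.2 minutes differ by one rhamnosyl residue, 146.058 Da, but the heavier one need not be the parent. Mono-rhamnolipids can give weak di-rhamnolipid ions, probably by picking up rhamnose released in the source. Accurate mass, sugar losses in MS/MS and network membership cannot exclude this. If the traces match and the faint ion has no separate peak, she provisionally assigns the mono-rhamnolipid. Counting every ion could double her list.

Answer 2. She needs evidence beyond intensity, because real di-rhamnolipids also lose rhamnose. She should compare retention with standards of both classes, and inject pure mono-rhamnolipid at a similar concentration to see whether her source creates the heavier ion. Alternatively, she can purify the peak for HSQC NMR, where one rhamnose gives one anomeric correlation near 4.6–4.8 ppm and 99–100 ppm, although traces can be missed.

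Coelution across all three pairs and in a second separation would add support. Dilution should, in principle, disproportionately weaken an ion formed from two molecules. Lowering the cone voltage is ambiguous, since it may preserve either kind of ion. These checks matter because the evidence for sugar addition is narrow and no intensity cutoff exists.

Answer 3. She assigns chains from MS/MS of each accepted compound. Loss of 170.131 Da indicates a terminal saturated C10 unit, which would leave C12 for m/z 555.350. She calls each congener putative without a standard or NMR, and lists its coeluting partner as a probable source artifact. She should not conclude that the strain cannot make di-rhamnolipids.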